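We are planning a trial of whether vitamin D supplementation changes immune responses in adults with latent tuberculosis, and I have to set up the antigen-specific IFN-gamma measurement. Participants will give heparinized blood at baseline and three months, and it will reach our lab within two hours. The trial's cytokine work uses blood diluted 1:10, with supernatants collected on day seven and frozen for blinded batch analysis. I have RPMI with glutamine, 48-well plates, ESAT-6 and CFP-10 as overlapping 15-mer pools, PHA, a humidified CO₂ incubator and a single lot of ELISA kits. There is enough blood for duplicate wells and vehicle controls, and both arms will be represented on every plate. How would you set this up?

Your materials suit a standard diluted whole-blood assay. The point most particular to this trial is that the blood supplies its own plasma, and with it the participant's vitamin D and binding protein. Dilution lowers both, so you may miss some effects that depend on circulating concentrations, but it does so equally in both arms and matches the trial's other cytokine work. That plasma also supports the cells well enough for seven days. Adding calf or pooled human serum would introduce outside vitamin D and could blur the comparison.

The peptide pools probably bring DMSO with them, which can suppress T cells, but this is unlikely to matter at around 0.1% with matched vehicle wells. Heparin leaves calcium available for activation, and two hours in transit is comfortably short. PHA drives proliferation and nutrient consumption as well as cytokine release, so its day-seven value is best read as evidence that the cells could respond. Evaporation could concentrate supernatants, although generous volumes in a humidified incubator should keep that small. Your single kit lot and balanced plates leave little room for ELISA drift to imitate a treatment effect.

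One material still needs a closer look. Will the stimulus last as long as the culture? Plasma contains proteases, and short, unfolded peptides are easy targets. That raises a doubt, but how much it matters can be judged only from experimental results. Pools that perform well overnight can give little IFN-gamma after a week in diluted blood, while whole proteins still stimulate. Degradation is the suspected cause, though the evidence is thin and laboratories' results are mixed. PHA would look normal regardless.

I would order low-endotoxin recombinant ESAT-6 and CFP-10 and use each at 5 µg/mL in 1 mL of 1:10 blood, with duplicate antigen, vehicle and PHA wells. Before enrolment, compare proteins and pools at day seven in a few sensitized donors, including unexposed donors to reveal responses to contaminants. Then incubate trial samples at 37°C in 5% CO₂, freeze the day-seven supernatants, and assay each participant's visits together. Compare background-subtracted responses between arms, adjusting for baseline.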